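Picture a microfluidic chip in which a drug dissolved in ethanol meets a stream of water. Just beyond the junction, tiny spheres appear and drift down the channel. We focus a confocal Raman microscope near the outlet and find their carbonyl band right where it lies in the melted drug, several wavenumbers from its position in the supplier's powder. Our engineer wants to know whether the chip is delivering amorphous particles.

Now, what has that band argued against? Only the supplier's crystal form. A different polymorph might have its band exactly there, and a droplet can crystallize while staying round. So we ask about order directly. Put the chip between crossed polarizers, check its background, and inspect the junction, middle and outlet. Stop the flow and keep watching, rotating the stage as the spheres age. Interiors that light up indicate order. If they are too small to judge, use diffraction on fresh suspension. Say "amorphous" only when you detect no order and the complete spectrum follows the melt's.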